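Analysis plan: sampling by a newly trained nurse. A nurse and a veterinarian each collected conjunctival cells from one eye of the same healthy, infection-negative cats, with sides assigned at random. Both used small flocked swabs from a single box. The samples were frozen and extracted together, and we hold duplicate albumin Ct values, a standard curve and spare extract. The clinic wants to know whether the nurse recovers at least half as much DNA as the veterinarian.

Compare the two operators within each cat, calculating ΔCt as the veterinarian's mean Ct minus the nurse's. Pairing keeps variation between cats from hiding a difference between people.

Collection equipment needs its own validation when a choice between devices rests on how hard they scrape. A stiff cervical brush can deliver several times less DNA from a cat's conjunctiva than a soft flocked swab, probably because fit, retention and release also matter. Here, every swab came from one box and went through the same extraction. Device design cannot explain a gap between operators, so the ordinary paired analysis is sufficient and no further sampling is needed.

We will inspect the differences for normality and calculate their mean and its 95% t interval. The nurse-to-veterinarian yield ratio is (1 + E) raised to the mean ΔCt, where E is the efficiency from the standard curve and equals 1 for perfect doubling. We will convert the interval limits in the same way. The nurse meets the clinic's target if the lower limit exceeds 0.5.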